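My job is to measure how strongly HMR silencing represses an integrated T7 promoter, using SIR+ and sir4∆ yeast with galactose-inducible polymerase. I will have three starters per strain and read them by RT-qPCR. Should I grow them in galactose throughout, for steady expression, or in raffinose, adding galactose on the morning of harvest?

The options differ in how long the system runs before I look, and early contrasts can wear away while an experiment continues. In pooled stem cell screens, the strongest differentiation factors act within a day, but their cells are then outgrown, so late harvests lose them.

My vulnerable contrast is the gap between strains, although it would shrink through rising SIR+ transcription. Constant galactose would make good protection look poor.

Silencing represses T7 polymerase about 200-fold two hours after induction, but leaks until only about 2.5-fold remains in galactose-grown cultures. I will therefore use 2% raffinose, add 2% galactose at OD600 0.7, and sample at 0, 0.5, 1, 2, 4 and 8 hours. I will immunoblot for equal induction and plan on comparing at two hours.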